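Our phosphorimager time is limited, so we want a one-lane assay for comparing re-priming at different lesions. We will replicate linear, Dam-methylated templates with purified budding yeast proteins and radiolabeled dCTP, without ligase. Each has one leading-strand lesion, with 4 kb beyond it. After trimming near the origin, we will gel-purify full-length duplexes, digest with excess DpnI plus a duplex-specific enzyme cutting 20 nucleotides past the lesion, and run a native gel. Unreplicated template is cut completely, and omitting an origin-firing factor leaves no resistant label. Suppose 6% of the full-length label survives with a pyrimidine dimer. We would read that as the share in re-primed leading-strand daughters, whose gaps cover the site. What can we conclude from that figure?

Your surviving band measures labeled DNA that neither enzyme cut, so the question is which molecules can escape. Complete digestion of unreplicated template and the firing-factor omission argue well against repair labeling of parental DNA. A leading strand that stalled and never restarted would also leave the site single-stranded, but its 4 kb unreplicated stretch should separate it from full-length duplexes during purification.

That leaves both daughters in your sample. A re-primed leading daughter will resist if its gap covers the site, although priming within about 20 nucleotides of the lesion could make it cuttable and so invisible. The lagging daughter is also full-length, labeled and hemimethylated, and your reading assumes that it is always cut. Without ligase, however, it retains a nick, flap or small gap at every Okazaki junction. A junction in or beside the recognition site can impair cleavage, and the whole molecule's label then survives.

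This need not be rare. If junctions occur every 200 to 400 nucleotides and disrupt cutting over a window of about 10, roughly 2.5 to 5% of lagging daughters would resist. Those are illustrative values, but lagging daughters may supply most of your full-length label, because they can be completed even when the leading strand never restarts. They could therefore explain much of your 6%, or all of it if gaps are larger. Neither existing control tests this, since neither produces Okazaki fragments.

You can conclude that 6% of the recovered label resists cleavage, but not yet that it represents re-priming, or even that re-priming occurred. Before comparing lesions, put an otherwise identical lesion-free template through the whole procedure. That comparison needs care, however, because the lesion could raise the surviving fraction without any restart. On undamaged DNA, lagging daughters carry about half of the full-length label. With a lesion, most leading daughters may drop out of that band, leaving lagging daughters with nearly all of it. If 6% of lagging daughters resisted in both reactions, you would measure about 3% without the lesion and nearly 6% with it. The excess would be reproducible and would involve no re-priming at all.

The survivors must therefore be identified by the strands they contain. Excise the resistant band from each reaction and run it on a denaturing gel. A re-primed daughter should yield a stalled strand, whose length is the distance from your trimming cut to the lesion, together with a restart strand of up to about 4 kb. Both should be absent with undamaged template. Unligated lagging daughters will instead yield fragments a few hundred nucleotides long.

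Compare lesions using the label in those leading-strand products, remembering that gaps too short to cover the site go uncounted. The native-gel figure alone cannot tell you how much re-priming occurred.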